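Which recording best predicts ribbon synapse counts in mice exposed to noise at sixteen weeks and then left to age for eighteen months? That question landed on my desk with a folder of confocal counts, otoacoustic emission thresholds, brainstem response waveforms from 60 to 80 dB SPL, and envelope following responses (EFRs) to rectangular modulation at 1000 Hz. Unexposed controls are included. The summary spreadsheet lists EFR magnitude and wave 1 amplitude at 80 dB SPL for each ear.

Working from that spreadsheet could hand the EFR an undeserved win. So long after exposure, loss should be spread along the cochlea, and wave 1 then predicts counts better at 60 dB SPL than at 80, outer hair cell damage notwithstanding. At 60, I would expect something close to a tie.

I therefore need to reopen the waveforms and measure 60 and 70, verifying that peaks remain distinguishable in the most impaired ears. Each level gets its own regression, as does the EFR: count = b0 + b1 × response + b2 × emission threshold, all at corresponding frequencies. The emission term mainly benefits the EFR. I see no reason to compute growth slopes.

I will score root-mean-square error with repeated ten-fold cross-validation, splitting by mouse and letting only training mice determine the level. A constant and an emissions-only model set the bar. Since the case for 60 is partly exploratory, those errors will decide my answer, once I have looked for residual trends with threshold, frequency, and exposure.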